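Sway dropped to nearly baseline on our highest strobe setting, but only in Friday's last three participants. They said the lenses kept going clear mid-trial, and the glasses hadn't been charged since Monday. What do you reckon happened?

The battery almost certainly ran low. Liquid crystal strobe lenses generally need power to darken, so when it fails they go clear. Those three had normal vision for part of each trial, which would bring their sway toward baseline. The highest setting may have suffered most because it holds the lenses dark longest.

Here's how I'd confirm it and recover:

1. Before recharging, if you still can, run the highest setting for a full trial and watch the lenses. Then charge fully and repeat for a session's length. If the dropouts disappear, you have your answer.

2. If they persist, check for an auto-off timer, then gently move the arms to reveal a loose connection. A faulty contact or a battery that won't hold charge means repair or another pair.

3. Exclude the affected trials as an equipment failure, based on the participants' reports, and say so in the write-up. Treat their other strobe trials as suspect, and check earlier Friday sessions too. Their trials without strobing should be fine.

4. If possible, retest those three, including a fresh baseline, and note their extra practice.

From now on, charge after every testing day, look through the lenses before each participant, and ask after each trial whether the flicker stayed steady.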